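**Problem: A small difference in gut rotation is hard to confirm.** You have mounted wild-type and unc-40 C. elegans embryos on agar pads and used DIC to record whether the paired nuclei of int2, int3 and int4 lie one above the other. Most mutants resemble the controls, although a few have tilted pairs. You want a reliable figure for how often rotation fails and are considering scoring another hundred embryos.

Intestinal nuclei can lie dorsal and ventral while their cells remain left and right. Nearly universal failure can therefore look minor, however many embryos you count. Instead, label intestinal and general membranes in different colours, collect confocal stacks at about 395–440 minutes, and reslice each ring transversely. Draw the midline from the ventral neurons to the hypodermis between the dorsal muscles. Count rotation only when both cell boundaries have moved the same way around the gut, leaving one cell dorsal and one ventral. To detect backward turns, track the original right cell from before rotation.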